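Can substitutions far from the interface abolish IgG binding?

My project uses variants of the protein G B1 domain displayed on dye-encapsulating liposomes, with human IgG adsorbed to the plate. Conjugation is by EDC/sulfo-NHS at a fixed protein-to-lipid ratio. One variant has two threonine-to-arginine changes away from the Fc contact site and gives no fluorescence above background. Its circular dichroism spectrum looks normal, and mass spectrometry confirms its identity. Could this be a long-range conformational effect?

A liposome signal depends on how many molecules are attached and how they are presented, as well as on how tightly they bind. With EDC/sulfo-NHS, leaving the lysines untouched does not hold the first two constant. Your arginines might alter neighboring lysines' reactivity or turn the domain against the anionic membrane. That mechanism is unproven, but a competent binder can go silent after random coupling.

Before proposing a conformational effect, give parent and variant the same tether. Fuse an Avi-tag to whichever terminus is clear of Fc, treat with BirA, and remove residual biotin carefully. Once a neutravidin shift shows nearly full labeling, preincubate each with liposomes from a single neutravidin-coated stock. Find the protein dose giving maximal signal and compare equimolar loadings no greater than that, alongside blocked wells lacking IgG.

If binding returns, the conjugation was responsible. If it stays absent while the parent works, a real defect is likely, and SPR with free domain can quantify it. Simply adding more protein to the old reaction will not settle the question.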